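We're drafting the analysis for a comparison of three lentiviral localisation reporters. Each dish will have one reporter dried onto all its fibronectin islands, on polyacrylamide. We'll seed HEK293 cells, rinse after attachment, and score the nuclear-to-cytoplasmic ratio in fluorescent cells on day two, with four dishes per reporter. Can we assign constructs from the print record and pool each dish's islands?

Your rinse passes over lightly attached material, which can end up somewhere other than where it was put. Aerogel implant sections, for instance, slip off slides during staining and leave misleading gaps. On mixed lentiviral arrays, rinsing at seeding can put the wrong construct on an island, possibly by moving vector or cells, which is why those arrays are seeded unrinsed and incubated in the same medium.

That error requires a different construct within reach, and your dishes each contain only one. Anything that changes islands still carries the reporter in your record, and you score only expressing cells.

Keep your protocol, then. Assign constructs by dish, pool the fluorescent cells across its islands, and compare reporters using the four dish averages as replicates.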